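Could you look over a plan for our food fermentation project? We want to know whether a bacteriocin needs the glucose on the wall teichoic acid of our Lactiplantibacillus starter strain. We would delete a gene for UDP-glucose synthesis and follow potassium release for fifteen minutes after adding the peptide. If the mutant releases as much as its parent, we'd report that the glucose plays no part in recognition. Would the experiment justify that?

Add a deletion of the transferase that puts the glucose on the teichoic acid. Without it, a responding supply mutant won't justify your claim. In E. coli K-12 given colicin N, the UDP-glucose supply mutant ΔgalU releases potassium almost like wild type, yet the glucose transferase mutant ΔwaaG does not respond in brief, low-dose assays. For your organism and peptide, that mismatch is a risk to check.

Run the parent and both mutants together, each with and without bacteriocin, at your intended dose for the full fifteen minutes. Confirm that the parent responds, then compare each mutant with its own untreated cells.

If neither mutant responds, either can serve as a negative control, and the result argues against your claim. If both respond, neither is a negative control, and you should confirm that the glucose is gone before calling it unnecessary. If only the supply mutant responds, it might retain some glucose, or the transferase mutant might have lost something more. In that case, use the transferase mutant as your control, analyze the wall sugars, and leave the claim out of the report.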